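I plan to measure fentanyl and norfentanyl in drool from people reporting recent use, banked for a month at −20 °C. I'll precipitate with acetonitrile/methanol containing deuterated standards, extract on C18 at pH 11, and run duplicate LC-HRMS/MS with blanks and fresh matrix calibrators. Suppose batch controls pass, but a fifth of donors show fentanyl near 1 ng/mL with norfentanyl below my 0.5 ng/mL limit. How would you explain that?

Start with how each compound reaches the mouth. Fentanyl is a lipophilic base that crosses membranes readily and becomes trapped in relatively acidic saliva. Smoking or snorting can also deposit it there directly. Norfentanyl must first be formed, mainly by hepatic CYP3A4, and is more polar, so it passes into saliva less readily. Unlike urine, oral fluid commonly contains more parent than metabolite.

Now consider your limit. With fentanyl at 1 ng/mL, any metabolite-to-parent ratio below 0.5 puts norfentanyl under it. A ratio of 0.1 to 0.3, for example, gives only 0.1 to 0.3 ng/mL.

Could the month in the freezer have removed the norfentanyl? Fresh calibrators and standards added at extraction wouldn't reveal storage loss. However, both compounds are chemically robust, with resistant amide bonds and no labile ester, and little loss is expected over weeks at −20 °C or hours in an autosampler. Storage would have to destroy a substantial share of the metabolite preferentially, which is implausible under these conditions. The deuterated standards and passing controls also argue against an extraction problem.

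These are most likely ordinary low-level fentanyl exposures in which norfentanyl is below what your method can report, with dose, timing, route and metabolism determining which donors fall there. Report them as fentanyl positive, with norfentanyl below 0.5 ng/mL. The pattern is consistent with their reported use.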